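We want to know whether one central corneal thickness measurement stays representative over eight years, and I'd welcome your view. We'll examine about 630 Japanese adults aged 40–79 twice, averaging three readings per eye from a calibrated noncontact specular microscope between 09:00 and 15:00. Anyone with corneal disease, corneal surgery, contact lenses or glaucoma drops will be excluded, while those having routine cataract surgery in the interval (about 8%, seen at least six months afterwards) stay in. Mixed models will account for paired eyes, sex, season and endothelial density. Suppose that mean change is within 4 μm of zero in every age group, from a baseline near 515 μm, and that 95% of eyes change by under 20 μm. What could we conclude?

A cornea's thickness reflects both its tissue and its water content, so I would first ask whether it is in its usual state when you measure it. Overnight, under a closed lid, it receives less oxygen and swells by roughly 3 to 4%. Once the eye opens, evaporation and endothelial pumping remove most of that water within an hour or two. By your 09:00 to 15:00 window, most participants will be near their daytime plateau, and your instrument neither touches the surface nor needs anaesthetic. The remaining few micrometres of variation would mainly add scatter, making your stability estimate slightly conservative.

A cornea undergoing cataract surgery loses some endothelial cells and swells for days to weeks. The surviving cells spread and restore pumping, so thickness is normally back near baseline well before six months. Could residual swelling conceal thinning in everyone else? Even a persistent 10 μm increase in 8% of participants would move the overall mean by only 0.8 μm. If a quarter of your oldest group had surgery, it would shift that mean by 2.5 μm, and the true residual is probably smaller. Repeating the analysis without those eyes would show this directly.

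You could conclude that one measurement remains reasonably representative over eight years in Japanese adults like these. Mean drift is under 1%, and 95% of eyes stay within about 4% of baseline, including measurement error. That implies a standard deviation of change of roughly 10 μm or less, against a typical spread between people of about 30 μm, so thin corneas will generally stay thin and thick ones thick. Slight thinning of up to about 0.5 μm a year remains possible, and an eye near a clinical threshold may merit remeasurement. The conclusion does not extend to the groups you excluded, notably people using glaucoma drops.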